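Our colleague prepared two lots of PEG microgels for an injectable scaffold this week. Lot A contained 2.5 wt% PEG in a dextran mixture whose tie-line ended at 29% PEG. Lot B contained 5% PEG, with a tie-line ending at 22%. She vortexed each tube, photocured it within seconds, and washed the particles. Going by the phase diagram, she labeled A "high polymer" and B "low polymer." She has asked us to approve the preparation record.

Review: The labels are probably backwards. Tie-line ends describe settled phases, but curing seconds after vortexing seems to trap a partly homogenized mixture. Pellet content then rises roughly linearly with the PEG concentration of the whole tube, putting B higher, though by less than twofold.

The evidence for this is narrow, so she should confirm the order by thermogravimetry on equally packed, water-swollen pellets. She should also add a lot near 3.7%, regress pellet content on overall PEG with an intercept, and choose future recipes from that line. Her prompt curing should continue, because extended pauses push content upward.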